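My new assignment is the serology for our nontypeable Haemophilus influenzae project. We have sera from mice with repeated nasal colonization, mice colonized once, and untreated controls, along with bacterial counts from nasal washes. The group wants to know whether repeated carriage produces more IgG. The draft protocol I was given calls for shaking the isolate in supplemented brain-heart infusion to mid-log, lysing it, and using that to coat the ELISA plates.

I need to consider whether that flask resembles what the mice encountered. With pneumococcus, carriage antibodies tend to bind biofilm lysate more strongly, and broth lysate can make different groups look alike. Haemophilus also forms biofilms, so the same mismatch is plausible. I am extrapolating from thin evidence in another species, though, and will have to measure it here.

I'll begin with crystal violet staining of our isolate. If little attaches, I'll include a strong biofilm former, because otherwise the comparison may reveal nothing. Using our Haemophilus medium, I'll prepare washed adherent cells from static dishes as well as the mid-log cells. Both get identical lysis, a BCA assay, and a gel check. I'll start coating at 2 µg/mL with equally low detergent.

Every serum goes on both lysates at an unsaturated dilution, and untreated mice should stay low on each. I'll record both signals and their blank-corrected biofilm-to-broth ratio wherever broth binding clears background, then check exposure against the nasal counts. Overlap on broth lysate alone won't persuade me that repeated carriage adds nothing.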